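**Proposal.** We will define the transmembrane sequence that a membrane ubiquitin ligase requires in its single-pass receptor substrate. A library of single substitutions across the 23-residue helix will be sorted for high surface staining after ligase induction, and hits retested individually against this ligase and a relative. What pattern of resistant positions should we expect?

**Review.** All these perturbations are small, and a slightly damaged element can be more disruptive than an absent one. A partly trimmed RNA can misfold where a shorter piece folds well, probably because leftover strands mispair. Your mutant helices may similarly interfere, inflating the apparent requirement. You could therefore get hits whether or not the sequence matters. Recognition should give consistently sensitive positions along one face, while scattered hits that depend on the introduced residue suggest interference.

Retesting cannot turn resistance into proof of a requirement. Please add a 23-valine replacement with native anchors, juxtamembrane regions and cytoplasmic lysines, and verify its surface expression. If it is downregulated like wild type, report the replaced side chains as dispensable and their hits as probable interference.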